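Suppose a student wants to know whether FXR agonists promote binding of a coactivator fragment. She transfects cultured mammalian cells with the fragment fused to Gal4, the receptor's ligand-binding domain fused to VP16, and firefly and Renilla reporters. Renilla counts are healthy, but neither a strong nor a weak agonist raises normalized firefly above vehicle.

**Does the strong agonist's failure rule out recruitment?**

No. She supplied no RXR, and FXR can need this partner even when Gal4 does the DNA binding. Endogenous RXR may be insufficient for overexpressed FXR, although that explanation remains unconfirmed. High potency cannot be trusted to compensate, and weak agonists are still more easily missed.

**What should her next plate contain?**

Each well of a 96-well plate gets 50 ng UAS–firefly, 5 ng of each fusion and 1 ng Renilla, unless the Gal4 vector encodes it. She compares no added RXR with several doses of unfused RXRα around 5 ng, at equal total DNA. She applies vehicle or either agonist at 24 hours and reads at 48 hours.

**How does she decide what it shows?**

Within each mix, she divides the treated firefly/Renilla ratio by the vehicle ratio, also checking for baseline shifts. She adopts the lowest dose with reproducible induction and verifies that empty VP16 plus RXR does not respond. Some cells and constructs may need no supplement, so this comparison decides.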